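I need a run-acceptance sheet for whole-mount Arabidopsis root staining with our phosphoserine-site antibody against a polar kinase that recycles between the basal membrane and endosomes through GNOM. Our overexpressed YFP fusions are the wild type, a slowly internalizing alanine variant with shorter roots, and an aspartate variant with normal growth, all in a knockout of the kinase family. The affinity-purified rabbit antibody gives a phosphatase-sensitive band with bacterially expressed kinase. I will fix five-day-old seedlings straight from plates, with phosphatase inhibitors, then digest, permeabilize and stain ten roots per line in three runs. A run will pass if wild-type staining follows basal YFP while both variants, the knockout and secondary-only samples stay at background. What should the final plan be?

My negative controls are reasonably strong. The knockout reveals binding to unrelated proteins, the alanine variant tests dependence on the site, and secondary-only roots cover detection background. The aspartate variant might be weakly recognized as a mimic, although aspartate usually resembles phosphoserine too poorly for that. Phosphatase inhibitors should limit losses during fixation, and overexpression makes a shortage of total kinase unlikely.

The positive criterion is less secure. The bacterial band shows that the antibody recognizes phosphorylated protein on a blot, but says nothing about how much exists in a root. Since the alanine variant internalizes slowly, phosphorylation may be the signal to leave the membrane. Basal YFP could then be mostly unphosphorylated kinase, with the modified form appearing only briefly before departure. Normal growth of the aspartate line does not establish high occupancy in the wild type. This is an inference, but I risk rejecting three technically sound runs because every root is blank, without learning whether the antibody works in tissue.

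GNOM dependence gives me a way to enrich a transient pool. Brefeldin A should trap the kinase internally, and washout should send it back to the membrane together. I cannot tell which stage will carry more phosphate, so both are worth sampling, with YFP confirming that the treatment worked.

I will therefore add seedlings of each line fixed after 30 minutes in 25 µM brefeldin A and after a 15-minute washout, alongside solvent controls, starting in the first run. The sheet will pass a run when wild-type staining overlaps YFP in at least one condition, basally or internally, while matched alanine, knockout and secondary-only roots stay at background. Untreated wild-type and aspartate staining will be recorded as results. If every condition is blank, the sheet will read "assay unvalidated," with no conclusion about phosphorylation.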